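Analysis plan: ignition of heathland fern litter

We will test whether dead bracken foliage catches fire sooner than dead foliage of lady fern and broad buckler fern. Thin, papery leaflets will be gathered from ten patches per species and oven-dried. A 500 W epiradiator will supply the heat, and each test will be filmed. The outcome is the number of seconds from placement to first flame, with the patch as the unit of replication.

Leaflets this fine could ignite instantly on the disc, leaving no delay to analyse. We will therefore hold 0.2 g samples on 2-mm wire mesh about 1 cm above it, at a measured 370–400 °C. These settings have limited support, and only for grasses, where delays of a few seconds are expected. A pilot will check that the fastest litter clearly outlasts placement and the slowest still flames. We will raise the mesh for immediate ignition, lower it for smouldering, and then fix its height. Analysis of variance will follow only if delays do not cluster at the timing limit.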